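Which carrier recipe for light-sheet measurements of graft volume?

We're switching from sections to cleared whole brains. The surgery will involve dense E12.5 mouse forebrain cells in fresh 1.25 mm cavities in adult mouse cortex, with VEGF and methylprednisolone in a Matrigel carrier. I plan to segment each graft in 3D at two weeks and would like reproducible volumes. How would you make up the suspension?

People commonly go heavy on Matrigel to get a solid plug, but one part to two or three parts medium often leaves gaps at the host boundary, whichever microscope you use. Go with one to four. Sizes are more consistent than with those richer mixes, and grafts are larger than at 1:3 or 1:5.

Results do depend on the lab, so try it beside your current recipe in several mice apiece, changing nothing else. Assess size, gaps and variability from anonymized image stacks, and stay with 1:4 unless your recipe proves at least as good.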